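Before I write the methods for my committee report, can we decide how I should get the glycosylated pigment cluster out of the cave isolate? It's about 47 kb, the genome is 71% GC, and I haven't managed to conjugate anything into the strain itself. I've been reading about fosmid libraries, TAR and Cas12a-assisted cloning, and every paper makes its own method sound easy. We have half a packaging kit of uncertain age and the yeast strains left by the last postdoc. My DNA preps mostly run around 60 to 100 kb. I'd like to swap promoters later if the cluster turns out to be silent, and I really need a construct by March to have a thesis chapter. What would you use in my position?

I would use Cas12a-assisted cloning, specifically the CAPTURE method, with a fosmid-free backup of assembling PCR fragments in yeast. Your DNA is long enough, the method was demonstrated on large, GC-rich clusters, and it works directly in E. coli. Fosmids hold only about 40 kb, so even a fresh kit would leave you stitching clones together. TAR is reasonable, and would be my first choice if someone nearby had it running, but learning spheroplasting with unverified strains could eat months.

Check the cluster boundaries first, allowing a few extra kilobases for outlying glycosyltransferase and sugar genes. Design two guides per end, since TTTV PAMs are scarce at 71% GC, and test them on PCR products. Digest several micrograms of your best DNA, handling it with wide-bore tips, and follow the published assembly and Cre circularization steps. Request the helper and receiver plasmids now, choosing a low-copy receiver with oriT and an integration system for your host. Screen about 24 colonies for both junctions and the middle, then sequence whole plasmids.

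Meanwhile, streak out the yeast and check its markers. If you have no clone after six weeks, amplify the cluster as eight to ten pieces with overlaps of a few hundred bases, using a high-fidelity GC-tolerant polymerase, and assemble them with a yeast shuttle vector. That needs only lithium acetate transformation, though you must check for PCR errors.

Neither route requires conjugating into your isolate, and you can swap promoters later by lambda Red recombineering. If the isolate is an actinomycete, Streptomyces albus J1074 and S. coelicolor M1152 are sensible hosts. Try conjugating the empty vector now so that expression does not become the next delay.

For the report, you could write: "The cluster will be captured by Cas12a-assisted cloning, verified by long-read sequencing and expressed heterologously, with yeast assembly as a contingency and promoter replacement if required."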